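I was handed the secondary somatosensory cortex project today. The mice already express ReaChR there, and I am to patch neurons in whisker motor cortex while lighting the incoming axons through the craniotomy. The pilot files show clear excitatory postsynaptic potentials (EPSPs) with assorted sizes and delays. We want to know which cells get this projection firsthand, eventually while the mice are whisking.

An EPSP alone won't tell me, because a neighboring cell could be passing the signal along. My instinct is to use the slice recipe, with micromolar tetrodotoxin (TTX) to stop release and 4-aminopyridine (4-AP) to bring back the direct part. But in the living brain, under strong light, the direct part survives TTX, presumably because the opsin depolarizes terminals enough. I would be adding a convulsant for nothing.

First, I'll collect baseline amplitudes and onsets using 2 ms pulses, singly and in short trains, at about 20 mW over a 400 µm spot. Dim light could make direct responses late.

Then I'll put 1 mM TTX alone on the surface. That is about a thousand times the bath dose, but the minimum is unknown, and deep cells that kept firing could give me false connections. Once current steps stop producing spikes, I'll replay the stimuli. A remaining EPSP means the cell is connected. A lost one means no detectable direct input, though I could miss weak contacts.

I need two controls. In a few cells, I'll follow with topical 20 mM NBQX and 30 mM AP5, which should erase a synaptic response. I'll also section the brains to look for opsin-expressing cell bodies in motor cortex, since those could imitate the projection.

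With roughly 15 cells classified, I'll plot their pre-drug onsets and pick the best dividing line, which I expect near 5 ms. The whisking sessions can then rely on latency alone at the same light settings. Substantial overlap would mean staying with TTX. If I can, I'll also check that I recover the known preference of whisker somatosensory input for superficial layers.

The supporting evidence is modest, so I'll recalibrate for deeper cells, weaker expression or less light. Should a known direct pathway vanish in TTX, I'll inspect illumination and expression before considering 4-AP.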